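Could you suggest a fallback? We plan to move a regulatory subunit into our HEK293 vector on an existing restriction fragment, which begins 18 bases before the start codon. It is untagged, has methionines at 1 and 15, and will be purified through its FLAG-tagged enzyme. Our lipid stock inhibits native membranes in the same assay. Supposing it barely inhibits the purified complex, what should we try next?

Most people would blame the lipid, but yours works on native membranes. I would examine the extra sequence travelling with the gene. Bases ahead of a coding region can change which product accumulates, probably by shifting initiation downstream, and capture through a partner accepts any version that binds.

Your 18 bases might favour a subunit starting at methionine 15. If inhibition needs the missing residues, you would wrongly conclude that the pure complex is unregulated.

A correct reading frame can yield mostly shortened protein that assembles well and has lost its function, so reclone before changing the assay. Use a forward primer containing only a clamp, cloning site, Kozak element and the native coding start, keeping residue two. Also build a control starting at methionine 15. Run the old, new and control complexes on a gel resolving 1.5 kDa, where intact protein should give one band above the control. Then repeat the titration on all three, alongside enzyme alone.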